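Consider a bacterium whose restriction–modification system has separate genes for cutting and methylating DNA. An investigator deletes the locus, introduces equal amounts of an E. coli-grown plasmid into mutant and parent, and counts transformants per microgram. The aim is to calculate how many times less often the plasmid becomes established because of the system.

Let R be fold restriction and A the efficiency allowed by everything else. The parent yields A/R. Losing the methyltransferase may derepress a methylation-dependent nuclease of strength B, so the deletion yields A/B. Their ratio, R/B, can equal one even when both barriers are strong.

An endonuclease-only mutant preserves methylation and yields A. Dividing by the parent's efficiency therefore recovers R.

Since B is unknown, test the deletion with plasmid from itself, the parent and E. coli. A second barrier predicts lower yields with methylated DNA, relieved by restoring the methyltransferase.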